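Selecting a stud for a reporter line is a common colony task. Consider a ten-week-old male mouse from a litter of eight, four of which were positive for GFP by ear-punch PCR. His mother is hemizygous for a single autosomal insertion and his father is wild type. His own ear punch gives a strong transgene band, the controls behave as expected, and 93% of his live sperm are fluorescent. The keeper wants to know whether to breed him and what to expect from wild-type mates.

An ear-punch PCR amplifies DNA from all the cells in the sample, including skin, cartilage and blood cells. It reports the animal's inherited genotype provided those cells are his own. Sperm fluorescence comes from protein, which developing spermatids share through cytoplasmic bridges. Nearly all the sperm of a hemizygous male can therefore glow, although only half contain the gene.

Carrier littermates complicate these readings in species whose fetuses share a circulation. In marmosets, a sibling's blood stem cells can make a non-carrier's blood and untreated skin PCR-positive, and limited evidence indicates that his sperm can fluoresce too. Such an animal needs PCR on sperm and on fibroblasts depleted of blood cells.

This male is a mouse. Mouse littermates normally have separate placental circulations, so his siblings' genotypes have no bearing on his ear punch. The routine procedure is sufficient:

1. Confirm that the host gene and known carrier sample amplified, and that the wild-type and water controls have no transgene band. These conditions are met here.
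2. Record him as a carrier. Because his father is wild type, he is hemizygous.
3. Calculate transmission as 1 − 0.5^n, where n is the number of inherited, unlinked, hemizygous insertions. One insertion gives 50%. The fluorescent percentage does not enter the calculation.
4. Pair him with wild-type females and genotype the pups by ordinary ear-punch PCR. Judge the ratio across several litters, since a single litter can stray far from half by chance.
5. Examine reporter expression in the tissue needed for the work, because inheritance alone does not guarantee it.

The keeper can set up the mating now and expect about half the pups to be carriers.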